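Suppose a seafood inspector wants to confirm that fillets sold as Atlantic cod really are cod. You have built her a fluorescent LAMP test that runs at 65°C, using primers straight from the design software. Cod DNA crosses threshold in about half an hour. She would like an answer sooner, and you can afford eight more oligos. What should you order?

Order four FIP/BIP pairs with both stems, F1c and B1c, progressively trimmed from their 5′ ends, and change nothing else. Aim for about 17, 15-16, 14 and 12 bases, with stem melting temperatures near 57, 52, 47 and 40°C. Your software favors 20-22 bases and 65°C, so asking it again will miss these often faster or cleaner designs. They probably work because a strand folding onto itself holds better than two-strand calculations predict. The best length varies, so run every pair with replicate positives and blanks, and keep the fastest of the cleanest.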